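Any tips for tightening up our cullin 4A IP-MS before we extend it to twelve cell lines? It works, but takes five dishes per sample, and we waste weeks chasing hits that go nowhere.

I'd put the effort into better controls and quantitative replicates, and pilot a smaller prep in one line before expanding. Compare 0.5, 1 and 2 mg of lysate with your current input, using antibody crosslinked to magnetic beads, a one to two hour IP, detergent-free final washes, on-bead digestion and DIA acquisition. One dish may well be enough. Judge by recovery of the less abundant DCAFs, since DDB1 will look good almost regardless.

Use CUL4A knockout cells in that pilot, because IgG misses proteins your antibody binds directly. Look for CUL4B cross-reactivity using unique peptides, since an antibody that is specific on blots can still capture the folded paralog and its partners. If CUL4B persists above IgG in the knockout IP, switch to an antibody that passes this test or report hits as CUL4A/B. Add benzonase with 1 to 2 mM magnesium and no EDTA, as CRL4 works on chromatin and DNA bridging produces plausible false hits.

Cullin complexes also change after lysis: the COP9 signalosome removes NEDD8, and CAND1 exchanges receptor modules. A brief treatment with MLN4924 and CSN5i-3 together at harvest, at about 1 µM each and continued in the lysis buffer, helps preserve the neddylation state. Check the cullin doublet by blot, and keep everything quick and cold.

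For the panel, run three or four biological replicates with matched IgG for each line, randomise lines across batches and include a common reference lysate. Normalise to CUL4A using its unique peptides when comparing lines, and measure input proteomes so that expression differences don't pass for altered binding.

Set the follow-up rules beforehand. I'd start with at least two unique peptides, fourfold enrichment, an FDR below 5% and detection in most replicates, then use CRAPome to downgrade habitual contaminants. Give the survivors one batch test with a second CUL4A antibody, also validated by knockout IP, before anyone takes on a hit.

If you're after substrates, that may explain the dead ends, since they bind briefly and get degraded. Look instead for proteins that accumulate after four to six hours of MLN4924 and after DDB1 or combined CUL4A/B depletion, then pull down the relevant DCAF.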